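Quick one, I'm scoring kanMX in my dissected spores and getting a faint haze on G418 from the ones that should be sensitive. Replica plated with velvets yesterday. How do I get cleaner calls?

That haze is almost certainly carryover. Velvets transfer plenty of cells, and G418 acts slowly enough for sensitive ones to divide a few times. Give the plates another day at 30 °C, when resistant patches should be thick and opaque while the haze stays flat.

If any calls are still doubtful, work through these in order.

1. Replica plate from the hazy plate onto fresh G418. Far fewer sensitive cells come across, so the second plate is usually clean within a day or two.

2. Transfer less next time. Use a fresh, thinly grown master, press lightly, and blot onto a spare plate first. Finish with a YPD plate to confirm that everything transferred.

3. Check the drug by streaking known resistant and sensitive strains. If the sensitive one forms single colonies, pour fresh YPD with 200 µg/mL active G418, added once the agar has cooled to about 55 °C. Try 300 µg/mL if background persists.

4. If you're using synthetic medium, replace the ammonium sulfate with 1 g/L monosodium glutamate, and make sure the nitrogen base is also free of it, because it weakens G418 selection.

With a single heterozygous marker, complete tetrads should score 2:2. For any that don't, streak the four spores on G418 and call only those that form proper single colonies resistant.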